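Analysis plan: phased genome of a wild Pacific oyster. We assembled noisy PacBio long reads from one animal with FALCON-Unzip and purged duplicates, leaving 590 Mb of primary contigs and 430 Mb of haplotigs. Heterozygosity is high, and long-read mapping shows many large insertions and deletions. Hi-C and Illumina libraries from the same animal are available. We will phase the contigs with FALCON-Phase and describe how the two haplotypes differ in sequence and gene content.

Default placement keeps only each haplotig's aligned span, so structurally divergent ends, potentially tens of megabases, would be discarded silently. If a default run loses appreciable sequence, we will edit the placement script to report each placed haplotig's start as zero and its end as its full length, still locating it by alignment. We will run Merqury before phasing and on both phases together afterwards, expecting almost no growth in missing heterozygous k-mers. We will call differences by aligning unzip-style haplotigs to the phased primaries, because pseudohaplotypes fill gaps with primary sequence and look falsely homozygous there.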